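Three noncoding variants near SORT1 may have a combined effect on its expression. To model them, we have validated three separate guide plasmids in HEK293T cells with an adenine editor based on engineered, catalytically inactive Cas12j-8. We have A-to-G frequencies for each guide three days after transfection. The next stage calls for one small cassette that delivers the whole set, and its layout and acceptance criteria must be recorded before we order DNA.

Construct. We will clone three consecutive repeat-spacer units between U6 and a terminator, with no tRNAs and no HDV ribozyme.

Rationale. Inactivating RuvC stops Cas12j from processing arrays in a purified reaction, but that is a poor predictor of editing in HEK293T cells. There, the enhanced editor performs roughly as well with a bare three-guide array as with individual guides. Adding release elements at the outset would lengthen the cassette without an established need.

Comparison. Replicate transfections will receive the array, individual guides or all three guide plasmids pooled, with fixed amounts of editor and total guide DNA. For every target adenine, we will report array editing divided by control editing.

Decision. Agreement with the pool within replicate variation qualifies the array. A deficit shared by the pool and array suggests guide dose or competition for editor. A deficit unique to the array will prompt trials of reordered spacers, a terminal repeat or a 3′ ribozyme, with internal elements last. Support for this design is limited and these fixes are speculative, so our own comparison will decide.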